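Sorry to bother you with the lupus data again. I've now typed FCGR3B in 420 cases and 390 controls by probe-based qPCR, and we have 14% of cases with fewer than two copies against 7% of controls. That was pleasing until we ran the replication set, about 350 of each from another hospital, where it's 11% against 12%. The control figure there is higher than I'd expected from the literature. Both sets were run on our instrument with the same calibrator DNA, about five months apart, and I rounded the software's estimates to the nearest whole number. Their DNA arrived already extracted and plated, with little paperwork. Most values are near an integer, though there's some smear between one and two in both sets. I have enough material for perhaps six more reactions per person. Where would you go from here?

I'd retype both sets by a different method before believing either result. My best bet is that differences in DNA quality or concentration are shifting the qPCR values, and rounding is turning the smear into false deletions. That could have inflated your replication controls, but it could equally have created the original association.

First, without using any DNA, plot the unrounded values by cohort, case status and plate, and against reference Ct. If the two-copy peak moves between groups, or low calls concentrate on certain plates or in weak samples, the problem is technical. A shift across the entire second set would point to the calibrator or a reagent lot. Ask the other hospital how cases and controls were extracted, stored and plated, and about ancestry and diagnostic criteria. Ancestry is the next suspect, since deletion frequencies vary between populations, and a plate map error is worth excluding with existing genotypes or a sex check.

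Next, pilot an established FCGR3 paralog ratio test on about 90 samples, covering clear ones, clear twos and the smear from all four groups. Its shared primers make it less sensitive to DNA quality. It measures FCGR3A and FCGR3B together, so pair it with the restriction digest variant ratio assay that separates them. Check that the two agree on deletions, since a variant under a primer can occasionally hide one copy and still give a clean integer. Duplicates of each use four reactions, leaving two for failures. If you have droplet PCR, duplicate wells of a validated FCGR3B-specific assay are a simpler alternative. Set it up on plentiful DNA first.

Once the pilot gives clean clusters, retype everyone blind, with groups mixed across plates and known one, two and three-copy controls on each. Retyping only the doubtful samples would preserve the bias. Analyse the cohorts separately, using a method that allows for uncertain calls and batch differences, such as CNVtools, then combine them with adjustment for ancestry.

If clean typing still shows disagreement, report both. The association is plausible, but first estimates often overstate a modest effect.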